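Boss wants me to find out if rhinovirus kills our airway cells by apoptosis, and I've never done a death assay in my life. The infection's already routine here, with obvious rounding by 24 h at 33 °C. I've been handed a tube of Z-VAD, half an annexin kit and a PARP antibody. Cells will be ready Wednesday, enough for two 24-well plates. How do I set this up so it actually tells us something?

I'd use one plate for annexin and one for PARP, and ask whether Z-VAD prevents death as well as those markers. Rounding alone doesn't mean the cells are dying.

Give each plate six conditions in quadruplicate: mock, virus and a positive control, each with Z-VAD or matched DMSO. Borrow staurosporine as the positive control (1 µM for 4 to 6 h, longer if the cells look unchanged). Infect Wednesday at 33 °C, at an MOI around 5 or whatever rounds most cells. Add 20 to 50 µM Z-VAD after adsorption, or an hour before staurosporine. Harvest two wells per condition at 24 h and two at 48 h, always including the floating cells, since those are the ones dying.

Before Wednesday, book the cytometer and check that the kit still has calcium-containing binding buffer and propidium iodide (PI) or 7-AAD. Detach gently with Accutase, wash, stain for 15 minutes in binding buffer in the dark, and read unfixed within an hour. Save some positive control cells for unstained and single-stain tubes. Without a cytometer, stain and image in the wells.

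For PARP, pool duplicates into about 60 µl of sample buffer and run a 10% gel, looking for the 116 kDa band converting to 89 kDa. Check that your antibody detects the cleaved form. Also freeze supernatants for titration, because Z-VAD can inhibit rhinovirus replication, which would look like rescue.

Annexin-positive, PI-negative cells plus PARP cleavage, with Z-VAD reducing both and preserving viability at unchanged titre, make a good case for apoptosis. Double-positive cells alone could have died by any route. If Z-VAD blocks cleavage but the cells still die, caspases are active but probably dispensable. If staurosporine gives no signal, fix the assay before trusting a negative. Use this run to choose the best time point, then get three independent infections.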